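Anyone scoring pollen would expect more images to give a truer viability figure. But in some varieties, stained specks, probably escaped cytoplasm, are tallied as living grains. They appear throughout the images, so extra sampling just makes an overestimate more precise.

Extra wells are equally little help when imaging biofilm in cultures attacked by viruses. Bacteria unable to produce biofilm matrix still aggregate, and their aggregates are scored as biofilm in well after well. In each case, replication reduces noise while leaving mistaken identity untouched.

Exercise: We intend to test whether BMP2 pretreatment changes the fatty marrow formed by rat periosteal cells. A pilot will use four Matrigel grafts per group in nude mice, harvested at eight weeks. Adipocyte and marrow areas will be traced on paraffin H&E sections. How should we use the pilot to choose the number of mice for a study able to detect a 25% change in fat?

Solution: A power calculation inherits whatever the pilot counted. Here the specks and aggregates have a counterpart in clear vacuoles, probably surviving Matrigel, which can look just like fat at eight weeks. They would inflate the mean and contribute their own variation. We could end up with a carefully sized study of leftover gel.

The pilot must therefore identify its objects before supplying any numbers. Freeze part of each graft for Oil Red O, stain sections for perilipin, and treat control fat identically. Trace only perilipin-rimmed vacuoles supported by lipid staining. Accept cavities as marrow-like, and not inflammatory, on the evidence of blood precursors, megakaryocytes and sinusoids, backed by flow cytometry for progenitors in a fresh portion. Calculate the sample size from the mean and between-mouse variation of confirmed fat. If the control fat stains and the grafts do not, change the endpoint before ordering more mice.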